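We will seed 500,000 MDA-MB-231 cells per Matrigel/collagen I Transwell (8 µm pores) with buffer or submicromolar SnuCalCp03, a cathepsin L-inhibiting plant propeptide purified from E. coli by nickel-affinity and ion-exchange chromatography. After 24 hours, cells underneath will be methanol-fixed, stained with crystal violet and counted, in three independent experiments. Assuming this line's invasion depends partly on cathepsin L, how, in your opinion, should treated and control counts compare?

Let's follow a cell through the day. It settles onto the gel, attaches, and spends hours digesting matrix and squeezing towards a pore. The propeptide is present from the start and can reach secreted and surface cathepsin L directly. Other proteases remain available, so our cell should be slowed without being stopped.

Could it instead be dying or failing to divide? These cells double roughly once a day or more slowly, so even complete arrest could at most about halve the count, and a mild slowdown would do far less. We have little reason to expect arrest or killing from a submicromolar propeptide purified through two columns, and trace endotoxin is unlikely to kill this line. A parallel viability well would confirm that.

Our cell also has many neighbours. In a small insert, 500,000 cells will pile up, which could compress the difference, but both arms share that crowding and the bottom layer still has to cross the matrix.

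We should therefore count fewer cells beneath treated membranes than beneath buffer controls. The reduction should be partial and most plausibly reflects reduced invasion, with its size depending on how much cathepsin L contributes.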